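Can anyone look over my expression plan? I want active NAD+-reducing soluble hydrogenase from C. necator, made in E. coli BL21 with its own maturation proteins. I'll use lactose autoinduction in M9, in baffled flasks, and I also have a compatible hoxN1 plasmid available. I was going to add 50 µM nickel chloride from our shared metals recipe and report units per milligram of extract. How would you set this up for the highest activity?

Test the nickel dose in your own strain before adopting that recipe. Grow triplicates at 0, 1, 25, 100 and 500 µM NiCl2, and measure final optical density and extract specific activity.

Your enzyme needs added nickel, but in M9 autoinduction 1 µM covers it. Going to 25–100 µM brings no benefit or reduces activity, substantially so with HoxN1. The test matters because findings differ between labs. The regulatory hydrogenase from the same organism, induced with IPTG in mineral medium, keeps gaining up to 100 µM, although that has little replication and no 1 µM comparison. The cause of the difference is unknown.

Set up the cultures like this:

1. Include the hoxN1 plasmid. Expect two to three times the activity at 1 µM, which extra nickel won't buy you.
2. Confirm that your maturation genes include C. necator hypA and hypB. Without these and the permease, more nickel helps but only partly restores activity.
3. Supplement M9 with 0.1% glucose, 2% glycerol, 0.8% lactose, 5% LB, 100 µM ferric ammonium citrate and 1 µM riboflavin, plus the nickel dose being tested.
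4. Grow at 22–25°C and harvest 36–40 hours after inoculation, sampling several time points.
5. Break the cells under argon with 50 mM succinate. The combination stabilizes the enzyme.
6. Measure H2-dependent NAD+ reduction anaerobically, adding 5 µM NADH to eliminate the activation lag. Divide the activity by the milligrams of protein assayed.

If every dose gives poor activity, examine induction, iron, harvest and lysis. If you left HoxN1 out, try adding it and repeating the series.

If activity peaks or flattens at 1 µM, use 1 µM from then on. If it continues upward, choose the smallest dose that reaches full activity while the cells still grow acceptably.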